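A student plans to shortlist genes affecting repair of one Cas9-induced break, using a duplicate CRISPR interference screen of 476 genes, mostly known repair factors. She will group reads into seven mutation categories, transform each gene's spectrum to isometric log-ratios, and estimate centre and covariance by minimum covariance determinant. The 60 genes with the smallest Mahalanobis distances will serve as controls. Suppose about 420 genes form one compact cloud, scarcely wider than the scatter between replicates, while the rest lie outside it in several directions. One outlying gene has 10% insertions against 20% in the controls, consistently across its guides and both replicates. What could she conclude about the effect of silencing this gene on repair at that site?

Each cut can be restored perfectly, acquire a small mutation, become a large deletion or rearrangement, or remain unrepaired. Restored sites can be cut again but otherwise resemble uncut DNA. Alleles that lose a primer site fail to amplify, and cells that die drop out. The seven categories therefore describe only recoverable mutations, scaled to total 100%.

One risk lies in the reference, since central genes in a library of repair factors might share a defect. That would require about 420 different knockdowns to shift the spectrum almost identically. A cloud barely wider than replicate scatter, with outliers in several directions, is much better explained by little or no effect. The robust fit tolerates the roughly 12% outside it, and the central 60 make a reasonable baseline.

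The other risk is reading a share as a yield. Starting from 20 insertions and 80 other mutations, about 11 insertions could have vanished into perfect repair or undetected outcomes, or 10 could have become deletions. Both give 10%. Even unchanged insertions would do so if the other mutations rose to 180, although that requires a large pool of previously unedited or undetected alleles. Log-ratios cannot distinguish these routes, but each represents altered outcomes.

She can conclude that silencing this gene shifts repair outcomes at this site, halving the insertion share among recovered mutations, and should shortlist it. Agreement across guides makes an off-target explanation unlikely. Claims about insertions per break, overall repair efficiency or a direct mechanism would need further measurements.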